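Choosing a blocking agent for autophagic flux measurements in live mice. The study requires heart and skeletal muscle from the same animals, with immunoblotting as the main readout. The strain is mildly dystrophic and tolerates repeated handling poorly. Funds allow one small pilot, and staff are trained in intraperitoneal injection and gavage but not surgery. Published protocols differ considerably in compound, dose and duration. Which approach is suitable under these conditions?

I would pilot leupeptin, given as a single 40 mg/kg IP injection in saline about one hour before harvest. It is well established for cardiac flux, has also been used in skeletal muscle, and needs only one handling, which matters in a stress-sensitive strain. Its main weakness is that the skeletal muscle response can be modest, so that is what the pilot must establish.

Use the dystrophic strain itself, with about four mice each receiving saline or leupeptin, and add a two-hour leupeptin group if funds allow. Keep time of day and food access identical. Collect ventricle, tibialis anterior and gastrocnemius in a fixed order and freeze them immediately. Take liver too, because it responds strongly and helps distinguish a failed injection from a weak muscle response.

Blot LC3 on a 15% or gradient gel, transfer to 0.2 µm PVDF and normalize to total protein. Estimate flux as the difference in LC3-II between inhibitor and saline groups, analyzing each tissue separately. Do not expect p62 to move much within an hour.

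The alternatives suit different priorities:

- Colchicine, at 0.4 mg/kg/day IP for two days with harvest on day three, is the best established option for skeletal muscle and my fallback if leupeptin fails there. It is less well validated in heart, requires more handling, and disrupts microtubules, which are already abnormal in dystrophin-deficient muscle. It usually raises muscle LC3-II in fed mice, but not in every lab, so confirm that in your wild types first. If it fails, an approved fast during treatment may reveal induced flux, though dystrophic mice may not tolerate it. Do not raise the dose, since 0.6 mg/kg can be lethal.
- Chloroquine, at roughly 50 mg/kg IP two to four hours before harvest, is cheap and often used for heart. It is reasonable if leupeptin is unaffordable, but skeletal muscle results are inconsistent and higher doses risk acute cardiac toxicity.
- Bafilomycin is best kept for isolated muscles or cells because of its cost and systemic toxicity.

Proceed if both tissues show a clear increase relative to the variation between animals. Save a piece of each muscle for histology, since infiltrating macrophages and regenerating fibers contribute LC3 to dystrophic lysates and can mimic a change in mature fibers.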